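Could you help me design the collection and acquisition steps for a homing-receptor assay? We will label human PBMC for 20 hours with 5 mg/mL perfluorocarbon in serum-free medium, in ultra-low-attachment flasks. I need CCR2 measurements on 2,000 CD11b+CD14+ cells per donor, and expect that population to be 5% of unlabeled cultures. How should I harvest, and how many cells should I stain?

Your numbers depend on one component of a mixture being collected as efficiently as the rest. Components differ in their affinity for surfaces, so a collection can look plentiful while missing the part you want. When river water passes through a sorbent cartridge at natural pH, for instance, charged organic molecules escape capture and take their bound metals with them.

For you, the escaping component may be labeled monocytes that hold on to plastic. CD14 internalization is another unconfirmed possibility. Either would leave a tube sized for 5% far short of your target.

With overnight perfluorocarbon, the measured fraction can be about 8- to 17-fold lower despite low-attachment flasks, scraping and unaffected viability. Treat 5–12% of baseline as a rough planning range. At its bottom, you need 2,000/(0.05 × 0.05), or 800,000 live events. Assuming 88% viability and half the cells surviving staining and gating, stain about two million.

Scrape gently, but know that no harvesting fix is validated. Pilot labeled and unlabeled cultures from several donors, checking absolute monocyte yields, a subsequent cold EDTA rinse, and CD33 with HLA-DR. Then replace the 0.05 labeling factor with a value just below your lowest labeled-to-unlabeled ratio.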